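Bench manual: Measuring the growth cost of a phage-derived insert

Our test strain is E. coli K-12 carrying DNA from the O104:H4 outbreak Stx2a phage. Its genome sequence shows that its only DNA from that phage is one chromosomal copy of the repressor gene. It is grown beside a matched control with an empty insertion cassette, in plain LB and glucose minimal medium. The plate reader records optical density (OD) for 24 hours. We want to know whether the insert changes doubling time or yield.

Predicting a crash from the phage's name would be a mistake here. K-12 carrying the whole outbreak prophage, or a close relative, can grow normally in LB and then fall to roughly 10-30% of its parent's final OD, apparently through induction without an inducer. Such lysogens need full curves and phage-to-chromosome copy ratios in each medium before low yield is called metabolic. Even whole Stx2a prophages vary, and uninduced 933W lysogens can release no detectable phage.

This strain has only the repressor gene, with none of that phage's replication or lysis genes. There is no Stx2a prophage to induce, so use the ordinary growth comparison without phage qPCR or titers.

1. Start at least three cultures of each strain from separate colonies, because repeated wells of one culture measure only technical variation.

2. Grow the starters in the test medium and dilute them to the same OD. This avoids differences caused by inoculum size or LB carryover.

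3. Intermix the strains across the plate and include medium blanks. Keep volumes and shaking constant, since evaporation and aeration affect yield.

4. Record the run, subtract the blanks, and look over the curves. Bubbles or condensation can distort a fit.

5. Fit ln(OD) against time during exponential growth. The slope is the specific growth rate, so doubling time is ln(2)/slope.

6. Divide the test strain's final OD by the control's to obtain relative yield. Dilute dense samples first, because the reader's response becomes nonlinear.

7. Report both quantities for each medium, with their variation among cultures. Because the control carries the same cassette, a reproducible deficit can be read as a growth cost of the insert.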